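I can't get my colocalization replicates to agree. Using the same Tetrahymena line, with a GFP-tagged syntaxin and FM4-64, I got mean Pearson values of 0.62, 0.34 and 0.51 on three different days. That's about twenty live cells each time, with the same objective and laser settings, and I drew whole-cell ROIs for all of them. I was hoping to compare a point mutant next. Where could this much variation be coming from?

My best bet is timing, because FM4-64 changes compartments while you collect twenty cells. Plot Pearson against acquisition time in your existing files. If it drifts, use staggered five-minute pulses, fresh mounts and a fixed five-minute imaging window at constant temperature.

Time under the coverslip, especially in polyethylene oxide, can also produce apparent multivesicular phagosomes that collect dye and could skew Pearson. With GFP hidden, look for large bodies containing smaller vesicles, keep cells with few or none, and record rejections by day and strain.

Next come the whole-cell ROIs, which include variable cortical and food vacuole staining. Mask those out and see whether the days converge. If they don't, plot Pearson against GFP brightness, since weak signal lowers it, and standardize culture density and any induction. Offset red and green spots would indicate movement and call for simultaneous acquisition.

Run the mutant alongside wild type on at least four days and compare within days, treating each day as one replicate. That can reveal a difference even if the baseline still wanders.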